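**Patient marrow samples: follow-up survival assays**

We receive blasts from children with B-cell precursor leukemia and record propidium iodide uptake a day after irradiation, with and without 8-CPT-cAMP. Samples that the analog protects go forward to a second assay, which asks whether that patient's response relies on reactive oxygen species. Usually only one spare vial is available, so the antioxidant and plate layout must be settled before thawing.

Use ascorbate as the antioxidant, and avoid N-acetylcysteine (NAC).

1. Give 100 μM ascorbate one hour before the analog. NAC combined with 8-CPT-cAMP drives these blasts into apoptosis, imitating lost protection.
2. Reserve unirradiated wells for vehicle, antioxidant, analog and both together. Single agents can look harmless even when their mixture is lethal.
3. Read those wells first at 24 hours. If the mixture kills clearly more than either agent, replace the antioxidant, because background subtraction cannot separate toxicity from lost protection.
4. Confirm that reactive oxygen species fell, since unchanged protection otherwise tells you little.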